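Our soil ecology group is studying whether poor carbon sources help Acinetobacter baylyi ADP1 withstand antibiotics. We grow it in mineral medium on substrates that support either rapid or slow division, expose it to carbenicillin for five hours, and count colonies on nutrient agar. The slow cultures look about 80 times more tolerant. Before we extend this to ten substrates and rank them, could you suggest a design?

First establish whether your agar recovers survivors equally across substrates. After β-lactam exposure, fast-growing E. coli from minimal medium can be undercounted by tens of times on rich plates, with little loss in slow cultures. I cannot say whether ADP1 does this with carbenicillin, but if so, your ranking could mostly reflect how well damaged cells tolerate plating.

1. Sample independent cultures before and after exposure. Wash and resuspend to the original volume in drug-free mineral medium containing the same substrate.
2. Make six tenfold series in that medium, extending beyond the last viable cell. Plate the same suspensions.
3. Keep the wells humid at the growth temperature until no more become turbid. Budget for lag plus 28 doublings, or about five days at a four-hour doubling time.
4. Convert the positive wells to a most probable number (MPN) with a table or calculator. Survival is the final MPN divided by the initial MPN.
5. Calculate MPN divided by colony count for every substrate, expecting about one before exposure.

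If those ratios diverge after treatment, rank by MPN survival. Keep plates wherever they agree with liquid recovery, but do not let agreement on one substrate vouch for another.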